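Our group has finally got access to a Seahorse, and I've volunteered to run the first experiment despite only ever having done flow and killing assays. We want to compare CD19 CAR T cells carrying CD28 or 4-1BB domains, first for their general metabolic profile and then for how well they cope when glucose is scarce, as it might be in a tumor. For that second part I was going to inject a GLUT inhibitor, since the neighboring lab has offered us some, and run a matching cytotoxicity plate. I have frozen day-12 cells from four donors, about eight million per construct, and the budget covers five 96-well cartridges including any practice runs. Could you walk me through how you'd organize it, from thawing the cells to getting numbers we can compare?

I'd use one cartridge for practice, two for profiling and glucose restriction together, one for the inhibitor and one as a spare. Low glucose models scarcity better than GLUT inhibitors. Some, notably WZB117, can lower T cell respiration well before fully blocking glycolysis, which risks overstating glucose dependence. This may not hold everywhere, so check yours.

Thaw and rest cells overnight in identical medium, then check viability, CAR percentage and CD4:CD8 ratio. Enrich if CAR percentages differ much. Hydrate cartridges overnight at 37°C without CO2. Practice on spare T cells, testing 100,000 to 250,000 per well, 0.5 to 2 µM FCCP and several inhibitor doses. Record inhibitor and vehicle wells for 25 minutes in glucose-free medium with glutamine, then inject glucose followed by 2-deoxyglucose. An OCR drop before glucose is off-target. If no dose blocks the ECAR rise while sparing OCR and viability, drop the inhibitor from both assays.

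For the main runs, use XF RPMI, pH 7.4, with 2 mM glutamine and either 10 or 0.5 mM glucose, omitting pyruvate because it can mask dependence. Spin cells onto poly-D-lysine, leave four blanks and equilibrate for 45 to 60 minutes without CO2. Run two donors per plate, both constructs, with five wells per condition (about two million cells per sample). Inject 1.5 µM oligomycin, FCCP, then 0.5 µM each rotenone and antimycin A. On the inhibitor plate, inject drug or vehicle first.

Run overnight killing at both glucose levels with dialyzed serum, at 3:1, 1:1 and 1:3 CAR-positive cells per target. Include target-only controls for every condition, since tumor cells need glucose too.

Compare basal OCR, spare capacity, ECAR and killing as paired donor values, normalizing rates to live cells seeded. With four donors, emphasize effect size and consistency.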